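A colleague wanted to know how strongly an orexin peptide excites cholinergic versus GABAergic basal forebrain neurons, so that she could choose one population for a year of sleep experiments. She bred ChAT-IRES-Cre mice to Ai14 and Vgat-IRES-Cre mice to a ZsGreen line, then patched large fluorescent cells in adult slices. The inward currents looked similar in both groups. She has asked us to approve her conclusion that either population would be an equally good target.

The choice should wait, because both groups may contain cholinergic neurons. A cross preserves a mark of Cre expression from any age, and the Vgat cross can label most cholinergic cells in this region. Picking large cells would favor them further.

She should repeat the GABAergic recordings using virus, which reports only Cre activity after injection. She can deliver about 30 nl of AAV10-hSyn-DIO-mCherry to eight-week-old Vgat-IRES-Cre mice and patch four weeks later, filling cells with biocytin. Vgat in situ hybridization should confirm the label, and injected Cre-negative littermates should be essentially dark.

Her cholinergic recordings are probably sound. Nearly all labeled cells in ChAT crosses are usually cholinergic, so virus, at roughly nine in ten or better, offers little gain. Either route still needs ChAT staining, since outcomes differ among labs and individual mice. Within her recording area, double-labeled cells divided by reporter-positive cells should reach 95%, and animals with obvious stray expression should be dropped.

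Once both labels pass, the currents can guide her sleep project.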